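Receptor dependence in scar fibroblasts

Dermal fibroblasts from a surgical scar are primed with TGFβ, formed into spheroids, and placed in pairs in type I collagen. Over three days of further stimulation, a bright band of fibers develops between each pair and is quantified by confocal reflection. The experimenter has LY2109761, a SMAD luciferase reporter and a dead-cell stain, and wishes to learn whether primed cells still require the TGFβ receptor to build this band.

The customary design uses one ample dose, verified by reporter silence and survival, but it cannot detect remodeling caused by the inhibitor. The response to LY2109761 can be U-shaped. Expect little effect below 1 µM, suppression near 2 µM, and renewed remodeling at 20 µM, where the compound acts through MEK–ERK in viable, SMAD-silent cells. An excess therefore mimics receptor independence.

Choose the dose from the band itself. Prepare gels with 0, 0.25, 0.74, 2.2, 6.7 and 20 µM inhibitor in equal DMSO, at most 0.2%. After 90 minutes, add TGFβ to half the gels at each concentration. Express inhibition as (T − D)/(T − C), where T, D and C are band intensities with TGFβ, TGFβ plus inhibitor, and vehicle. Examine doses individually. Falling inhibition at the top of the range, together with bands in inhibitor-only gels, identifies stimulation by the drug.

Work at the lowest concentration that suppresses both band and reporter without killing cells or raising phospho-ERK relative to total ERK. These thresholds rest on limited evidence and should be rechecked for each cell strain.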